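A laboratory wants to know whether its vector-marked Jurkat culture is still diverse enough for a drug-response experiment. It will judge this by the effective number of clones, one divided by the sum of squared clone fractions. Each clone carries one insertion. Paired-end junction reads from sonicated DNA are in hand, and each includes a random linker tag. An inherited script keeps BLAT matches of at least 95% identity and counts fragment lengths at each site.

**1. How could the script make a dominated culture look diverse?**

Squaring makes the largest clone matter most. Its reads share one flank, so a local mismatch with the reference can push almost all below 95%, erasing it. Even if retained, it runs out of distinct shear lengths and can stay underestimated after statistical correction.

**2. How should the fractions be obtained?**

Use BWA-MEM without an identity cutoff. Demand three exact genomic bases at the junction, 60 aligned bases, and high mapping quality in repeats. Set ambiguous hits aside and merge positions within about seven bases. Treat the tags as unique molecular identifiers: p = distinct tags at a site / their sum over sites. Cross-check with raw reads, then calculate 1/Σp².

**3. What would justify trusting the answer?**

Severe dropout appears uncommon and is documented in only one line, so test locally. Clones with k known copies should show k sites near 1/k each. Single-copy dilutions spanning 0–100%, including 50% and 75%, should return their input fractions. Minimize mean squared error and check each clone for missing sites.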